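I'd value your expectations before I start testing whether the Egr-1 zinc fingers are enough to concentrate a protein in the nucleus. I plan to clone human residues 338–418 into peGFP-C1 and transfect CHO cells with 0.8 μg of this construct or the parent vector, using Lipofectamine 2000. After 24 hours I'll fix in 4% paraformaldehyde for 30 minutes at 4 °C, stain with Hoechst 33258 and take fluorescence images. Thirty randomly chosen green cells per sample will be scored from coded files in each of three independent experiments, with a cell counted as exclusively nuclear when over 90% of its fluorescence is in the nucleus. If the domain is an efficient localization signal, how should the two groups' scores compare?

If the domain is an efficient signal, most cells expressing the fusion should score as exclusively nuclear, against essentially none with the parent vector, in all three experiments.

Free eGFP is about 27 kDa, so it diffuses through nuclear pores and fills both compartments. Could its own nuclear signal be credited to the fingers? It can look somewhat brighter in the nucleus, but to pass your threshold it would have to leave less than a tenth of the fluorescence in the whole cytoplasm. With the nucleus occupying well under half the cell, eGFP falls far short of that. Both groups also carry the same tag, so the parent vector shows exactly what it contributes.

Adding 81 residues brings the protein to roughly 37 kDa, still small enough to diffuse back out, so a nearly empty cytoplasm would require import or nuclear retention supplied by the fingers. Green fluorescence confined to the Hoechst-stained area in most fusion cells would mean that residues 338–418 are sufficient to concentrate a protein in the nucleus.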